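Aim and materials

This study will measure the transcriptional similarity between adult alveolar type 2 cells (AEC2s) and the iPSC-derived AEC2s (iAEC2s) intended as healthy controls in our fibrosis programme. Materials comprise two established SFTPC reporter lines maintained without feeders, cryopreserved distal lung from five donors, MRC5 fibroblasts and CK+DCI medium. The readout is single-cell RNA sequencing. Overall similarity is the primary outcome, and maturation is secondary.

Design rationale. Only feeder-free iAEC2s will enter the main comparison. Primary cells require fibroblast support in CK+DCI, but MRC5 exposure diminishes SFTPC in iAEC2s and produces a KRT17-positive transitional subset within seven days. Uniform coculture would bias similarity downward and could make healthy lines appear abnormal. Plating will be staggered because iAEC2s become confluent roughly three times sooner and accumulate KRT8 and KRT17 when held longer.

Procedure.

1. A pilot will set the final dates and measure SFTPC and KRT17 after one week with or without MRC5. The timings are provisional, and the fibroblast response is not known to hold for every line.
2. On day −21, each 24-well insert will receive 5,000 sorted primary AEC2s and 50,000 fibroblasts in 100 µL of equal parts Matrigel and medium. These will remain unpassaged to preserve SFTPC.
3. On day −7, iAEC2s will be seeded without fibroblasts, both in droplets at 400 cells/µL and in format-control inserts at 10,000 cells per 100 µL of the same mixture.
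4. All cultures will receive CK+DCI on alternate days, with 500 µL under each insert.
5. On day 0, cultures will be harvested at comparable confluence. Donor-matched uncultured AEC2s will be isolated alongside them, because culture dampens maturation and immune genes.
6. Sorting will select live cells, with an EPCAM gate for cocultures. Reporter positivity, expected to exceed 95% in iAEC2s, will be recorded but never used for selection.

Analysis. We will compute Pearson correlations between samples using approximately 3,000 variable genes. Clusters low in SFTPC and high in KRT17, KRT8 and CLDN4 will be retained and reported. Maturation scores will be stratified by cell cycle phase because they decline with proliferation.

Interpretation. Group differences will be described as the combined result of origin, feeder exposure and time in culture.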